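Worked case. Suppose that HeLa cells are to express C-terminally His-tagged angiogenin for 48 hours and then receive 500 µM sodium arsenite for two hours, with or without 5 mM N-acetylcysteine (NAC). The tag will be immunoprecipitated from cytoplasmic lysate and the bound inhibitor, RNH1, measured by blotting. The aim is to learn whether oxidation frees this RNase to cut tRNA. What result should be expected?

The experiment asks about a general mechanism through a single inducer. A blocking experiment, however, speaks only for the inducer used. Where several routes lead to one event, failure to block one says little about the others.

In U2OS cells, arsenite can part angiogenin from RNH1 whether or not the antioxidant NAC is present. The tentative prediction for HeLa is thus less RNH1 per recovered angiogenin in both samples than in unstressed cells. An investigator might conclude that oxidation cannot free the enzyme, and overlook an antioxidant-sensitive route.

Menadione reveals such a route in U2OS. It releases RNases and also oxidatively inhibits the tRNA ligase RTCB, and NAC prevents both responses. The two together give plentiful halves, whereas arsenite causes release only and hydrogen peroxide ligase inhibition only. Laboratories have not uniformly found this, and it must be tested in HeLa.

Add 100 µM menadione for two hours, with and without 5 mM NAC, plus vehicle and NAC-only controls. Blot for both proteins, and probe RNA from matched dishes for tRNA-Gly-GCC halves, adjusting dose and time if needed. If the pattern transfers, NAC should preserve RNH1 binding and eliminate induced halves only in the menadione pair. Because NAC can react with menadione, verify that protection with a non-thiol antioxidant.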